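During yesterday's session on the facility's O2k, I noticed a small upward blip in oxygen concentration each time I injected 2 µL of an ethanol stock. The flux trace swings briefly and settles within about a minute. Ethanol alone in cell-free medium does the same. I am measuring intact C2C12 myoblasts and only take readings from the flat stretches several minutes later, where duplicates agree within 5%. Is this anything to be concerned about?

No, this is a normal injection artifact. Ethanol dissolves several times more oxygen than aqueous medium does, so even 2 µL delivers a small pulse of it. Flux is calculated from the slope of the oxygen trace, which turns that little step into a conspicuous swing, and the software's smoothing stretches it out. Seeing the same thing without cells confirms that it comes from the injection.

Your readings are taken well after it settles, and agreement within 5% is good, so keep yesterday's data and carry on as you are. Just keep the swing outside the regions you mark for averaging.

In a standard 2 mL chamber, each injection adds only 0.1% ethanol. If you later run long titrations, aim to keep the total below about 1% and include a matched vehicle run with cells.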